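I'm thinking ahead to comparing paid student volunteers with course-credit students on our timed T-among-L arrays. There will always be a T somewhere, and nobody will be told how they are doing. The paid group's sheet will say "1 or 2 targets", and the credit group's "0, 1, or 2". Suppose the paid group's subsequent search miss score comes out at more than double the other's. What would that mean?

I would normally read that as poorer second-target detection, but the score also grows when lone-target detection improves. It is P(easy alone) × P(hard alone) − P(both).

Students promised a target search longer when empty-handed and find more lone Ts, while completing about as many pairs. Wording is the likely reason, though here I couldn't separate it from payment. So I'd inspect the components, and if only the baseline were higher, I'd report exactly that. To learn about payment, I'll give both groups one sheet and quote it in the write-up.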